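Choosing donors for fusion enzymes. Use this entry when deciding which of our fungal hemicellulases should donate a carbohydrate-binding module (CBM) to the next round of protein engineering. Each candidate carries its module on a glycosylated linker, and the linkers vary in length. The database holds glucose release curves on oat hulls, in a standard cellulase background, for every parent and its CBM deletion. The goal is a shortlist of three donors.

1. Obtain both a linker-retaining and a linkerless truncation of each parent, all from one host. A leftover linker can raise the dose requirement severalfold above the bare domain's, so the existing curves could favor whichever donor has the most troublesome linker.
2. Finish each linkerless protein a few residues past its last catalytic helix. An overly tight boundary may reduce stability and also flatter the module.
3. Measure melting temperatures and digest well below the lowest, so unfolding does not decide the ranking.
4. Titrate on hulls over at least a hundredfold molar range, because model substrates can hide the penalty. Interpolate equal-glucose doses D at a fixed time, using several targets and error estimates because plateaus magnify noise.
5. Rank by D(linkerless)/D(parent). This credits module and linker together, so shortlist them as a pair and retest them in the fusion.
6. Record D(linker-retaining)/D(linkerless) for every candidate. Evidence from other groups is inconsistent, and this checks whether each old score was distorted.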